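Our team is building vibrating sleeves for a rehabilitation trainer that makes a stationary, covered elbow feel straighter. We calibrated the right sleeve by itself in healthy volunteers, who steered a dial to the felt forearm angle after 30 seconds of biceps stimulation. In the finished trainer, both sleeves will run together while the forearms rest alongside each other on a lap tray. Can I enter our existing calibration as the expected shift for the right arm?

Your calibration will probably overpredict the shift. On the tray the forearms are parallel, and running the left sleeve can be expected to reduce felt extension on the right by about a fifth, or 2–3° for a typical illusion. The likely reason is that the brain locates aligned arms partly by comparing their spindle signals.

If the tray must stay, recalibrate on it with both sleeves running. If you need the sleeves to act nearly independently, support the left forearm about 90° outward at the same elevation. Do not count on a slight splay, since the effect of intermediate angles is unknown.

To choose between these layouts, measure each with the right sleeve alone and with both, using at least three randomised repeats. Record the dial's starting elevation minus its elevation after 30 seconds of continuing stimulation. Let readings recover between runs, because the sensation lingers. Enter the mean for the layout and mode you will actually use.

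The available evidence is slim and may not extend to patients, short pulses, or visible or moving arms, so calibrate those cases directly.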